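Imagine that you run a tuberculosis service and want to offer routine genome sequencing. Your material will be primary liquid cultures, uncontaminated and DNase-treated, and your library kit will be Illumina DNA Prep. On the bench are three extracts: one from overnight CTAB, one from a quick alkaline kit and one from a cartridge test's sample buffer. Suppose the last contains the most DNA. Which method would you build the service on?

Most of you will pick the fullest tube. But if that is Xpert buffer with heat, library preparation fails, however much DNA you have. We don't know why.

Some of you will then retreat to CTAB, reasoning that tagmentation needs double-stranded DNA and alkali separates strands. You would be discarding a working method. Take GenoLyse lysate, precipitate it with ethanol, clean it on beads, and about four-fifths of the reads map, much as with CTAB. That doesn't prove denatured DNA can be tagmented, because we haven't established how denatured this DNA is.

Could a PCR choose for you? Only partly. Amplifying 615 bp of pncA exposes the Xpert failure, yet NucleoMag Pathogen extracts amplify and still map poorly.

These comparisons rest on little evidence, so make your own. Divide a few cultures, including one with low yield, between GenoLyse and CTAB. With no band, troubleshoot or change method. With a band, sequence. Build your service on the quick method only if it at least matches CTAB in mapping and depth per read.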